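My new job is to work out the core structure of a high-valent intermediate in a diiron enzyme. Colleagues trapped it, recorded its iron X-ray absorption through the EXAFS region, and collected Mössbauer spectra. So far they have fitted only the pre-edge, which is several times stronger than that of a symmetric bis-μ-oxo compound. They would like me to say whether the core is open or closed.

The standard move would be to call it open because the peak is big, but that confuses distortion with topology. Short, lopsided bridge bonds mix 4p character into 3d orbitals just as terminal Fe=O does. A closed core can thereby gain about fourfold in calculated area and rival an open one. That figure has little computational backing so far, so I should test it with our ligands and spin states.

I therefore need three families of protein models: symmetric closed, distorted closed, and open, each with varied terminal protonation and hydrogen bonds.

The unfitted data deserve most of my time. Does EXAFS put the irons about 2.8–3.0 Å apart, suggesting closure, or at least 3.2 Å apart, suggesting opening? Are the irons alike by Mössbauer? I will simulate each model from its two computed shifts, good to roughly 0.1 mm/s, and our experimental splitting. A lone narrow doublet would count against distorted closure. A pair would settle nothing.

I will compare calibrated pre-edge shapes, energies, and areas last, and name a structure only if it alone fits everything.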